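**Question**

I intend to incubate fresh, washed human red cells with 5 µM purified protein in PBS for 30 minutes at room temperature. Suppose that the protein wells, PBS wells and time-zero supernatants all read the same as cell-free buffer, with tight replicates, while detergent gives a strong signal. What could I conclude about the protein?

**Best answer**

You would be inferring inactivity from a match with one control, which is risky if that control has effects of its own. Decayed nitric oxide donor, for instance, looks like a safe blank but can suppress brain receptor responses, probably through decomposition products.

The corresponding trap with washed red cells is that they can lyse in plain PBS, while added protein protects them. A protein can then cause damage without exceeding the blank.

For that to happen, there must be background lysis to prevent. Your PBS wells would have released no measurable hemoglobin, either at the start or during incubation, so nothing could be hidden beneath them.

Use PBS as zero and detergent as 100%, as usual. You could report no detectable hemolysis at 5 µM over 30 minutes at room temperature, stating your detection limit.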